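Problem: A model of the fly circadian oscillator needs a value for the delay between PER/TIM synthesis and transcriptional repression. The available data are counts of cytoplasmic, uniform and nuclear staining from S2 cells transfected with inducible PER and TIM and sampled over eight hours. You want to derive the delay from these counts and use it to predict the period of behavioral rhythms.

The usual approach takes the half-maximal entry time as the delay, but this may build a culture bottleneck into the model. Entry requires importin α1, which seems scarce in some S2 sublines yet apparently does not limit period in flies.

Before fitting, repeat the time course in the same subline, co-transfecting either full-length importin α1 or empty vector. If importin advances onset or raises the plateau, import capacity has shaped your original curve. Any remaining lag might include real timing, but keep the parameter provisional until it is checked in pacemaker neurons.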